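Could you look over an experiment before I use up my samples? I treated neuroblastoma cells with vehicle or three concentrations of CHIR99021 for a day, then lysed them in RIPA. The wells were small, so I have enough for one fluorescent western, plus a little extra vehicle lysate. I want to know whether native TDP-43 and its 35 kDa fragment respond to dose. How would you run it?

Spend your one blot on Abcam ab57105, diluted 1:1,000 and incubated overnight at 4°C, with near-infrared anti-mouse detection. The popular Proteintech 10782-2-AP looks suitable because its immunogen overlaps the fragment, but it may reveal only full-length protein. Your dose response could then appear flat even if most of the fragment had gone.

Labs disagree on this preference, so try your extra vehicle lysate first. Find the fragment on an overexposed view, and confirm in unsaturated data that well under half that signal would still clear background. Then commit the treated samples.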